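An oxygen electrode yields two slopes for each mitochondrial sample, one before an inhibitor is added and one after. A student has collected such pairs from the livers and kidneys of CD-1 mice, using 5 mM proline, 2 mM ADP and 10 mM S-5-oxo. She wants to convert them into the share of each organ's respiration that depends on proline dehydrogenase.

Write the initial rate as R = B + P, where P requires the enzyme and B is background. An inhibitor removes a fraction f of P, leaving R′ = B + (1 − f)P. Subtraction gives

(R − R′)/R = f × P/R.

The fractional drop equals the desired share only when f = 1. When f approaches zero, the drop vanishes however large P is.

Crucially, f varies by tissue. For 10 mM S-5-oxo, it is appreciable in mouse liver and near zero in kidney. For tetrahydro-2-furoic acid (THFA), it is substantial in both. She should therefore repeat the measurements with 2, 5 and 10 mM THFA, fixing proline because competition also changes f.

Since slopes alone cannot separate f from P, and the tissue pattern has only one laboratory's support, she needs independent evidence of inhibition. She should assay permeabilized mitochondria at matched inhibitor doses with 2-aminobenzaldehyde, taking product in mM as A440/(2.58 × path length in cm).

With inhibition confirmed, and assuming THFA spares B, its fractional drop is a lower bound on P/R.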